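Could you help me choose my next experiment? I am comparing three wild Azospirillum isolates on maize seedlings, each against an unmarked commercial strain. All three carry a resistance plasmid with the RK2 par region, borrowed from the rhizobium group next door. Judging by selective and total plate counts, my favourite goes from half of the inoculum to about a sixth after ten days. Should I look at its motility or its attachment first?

Check plasmid retention first. Some wild rhizobia readily lose par-stabilised vectors and so look weak on selective plates, and your Azospirillum might too. Grow each isolate alone without antibiotic, both for about 20 generations in broth and for ten days on maize. Plate nonselectively, then patch at least 100 colonies onto antibiotic. If nearly all root colonies grow, trust the decline. If not, identify the mixture's sensitive colonies by strain-specific PCR and recount, because you have been crediting your isolate's plasmid-free cells to its rival. Pursue mechanisms only if a deficit remains.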